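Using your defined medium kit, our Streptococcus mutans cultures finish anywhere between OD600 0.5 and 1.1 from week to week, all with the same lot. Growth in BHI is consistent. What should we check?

Check the inoculum first, then CO2 exposure and the age of the prepared medium. With one lot and steady BHI growth, the likeliest cause is a small handling difference that rich medium masks.

1. Standardize the starter. S. mutans overnights become acidic, so their age affects recovery, and broth carryover adds nutrients. Use a mid-log culture from a fresh plate, wash twice in defined medium and start at OD600 0.02 to 0.05.
2. Keep the atmosphere constant. Oxygen stress and low CO2 matter more in defined medium. Grow without shaking at 37 °C in 5% CO2, with the same vessel, fill volume and cap position.
3. Use freshly completed medium. Cysteine oxidizes, bicarbonate loses CO2 and some vitamins are light sensitive. Store components cold and dark, and add any separate supplements on the day.
4. Check pH and sugar. Keep starting pH and sugar concentration identical. A final pH near 5 or below suggests acid is limiting growth, while low density at a higher pH suggests nutrient limitation or unfinished growth.
5. Rule out a reading problem. Clumps and wall growth lower the apparent OD, especially with sucrose. Use glucose if possible, vortex well and dilute samples reading above about 0.6.

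The quickest test is to compare fresh and stored medium, each inoculated with a washed mid-log starter and with your usual starter. Run triplicates in both air and CO2 (a candle jar will do), then measure OD and pH at your usual endpoint and again four to six hours later. If the low cultures catch up, you have been sampling before the plateau. Otherwise, the condition that restores density shows what to standardize.

If the spread persists, try an unopened kit with fresh ultrapure water and a new streak from the freezer. Should that also vary, send us the lot number, strain and readings so we can investigate the kit.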